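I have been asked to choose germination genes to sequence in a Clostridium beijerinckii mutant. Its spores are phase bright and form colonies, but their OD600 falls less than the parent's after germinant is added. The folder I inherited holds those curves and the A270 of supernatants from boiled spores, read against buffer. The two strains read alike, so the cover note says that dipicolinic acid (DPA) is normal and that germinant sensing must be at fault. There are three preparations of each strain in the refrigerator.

First I need an unboiled control from every preparation. Nucleotides and proteins also absorb at 270 nm, so spores with almost no DPA can read high before any boiling. Such spores may also lose only half the usual OD600 while germinating, which would send me after the wrong genes.

I will make paired 1 ml aliquots of about 2 × 10^7 counted spores, boil one for an hour and keep its partner at 37°C. After pelleting, I will record both A270 values and subtract unboiled from boiled.

Then I will confirm with terbium, putting 10 µl of each supernatant into 115 µl of Tris-buffered saline with and without 800 µM terbium chloride. After 15 minutes I will read fluorescence (excitation 270 nm, emission 545 nm) beside standards in matching buffer. If spiked DPA is recovered, that answer wins.

This background is known from Clostridium difficile mutants and may not occur in ours, but my controls will tell me. The gene list can wait until I know whether it should cover DPA synthesis and uptake.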